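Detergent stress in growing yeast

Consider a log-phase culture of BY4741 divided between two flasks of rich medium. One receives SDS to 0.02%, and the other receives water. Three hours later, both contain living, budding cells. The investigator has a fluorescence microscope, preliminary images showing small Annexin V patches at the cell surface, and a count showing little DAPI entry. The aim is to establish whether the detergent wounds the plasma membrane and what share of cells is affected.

The meaning of an Annexin V patch depends on where it lies. Unstressed yeast display phosphatidylserine at bud scars, and roughly half the cells in a growing culture have a scar. A total count can therefore include a large healthy background. Control subtraction is unreliable, since stress may alter the abundance of mothers and a newly wounded mother may have been positive already.

Begin by making both samples accessible to the probe. Treat them at room temperature with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol. Allow 60–90 minutes, adjusting the time so that the probe enters while scars remain recognizable. Label with red fluorescent Annexin V for 20 minutes, follow with Calcofluor white, and record both channels at all depths of the cell.

The decisive step is to read the shape of the chitin at each patch. A ring is a bud scar, and its patch is excluded. A spot marks chitin deposited at a wound, and its patch is retained. Masking all Calcofluor signal would erase real damage. For each flask, calculate:

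Percentage affected = 100 × (cells with at least one patch outside scars) / (all cells scored).

Lysed and uniformly labeled cells form a separate category. The result describes phosphatidylserine exposure at sampling and is not a history of all injuries. Because scar labeling rests on limited observations of digested cells, establish that control patches fall mainly on rings and that additional patches fall on spots.

Dye exclusion errs in the other direction, since calcium-dependent repair appears to shut most wounds before much dye passes. Place undigested cells in DAPI medium for 15 minutes with SDS, with 20 mM EGTA, with both, and with neither. A severalfold rise restricted to the combination indicates wounding with rapid resealing. Chelation may itself make cells more vulnerable, so this figure is not an exact wounding rate.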